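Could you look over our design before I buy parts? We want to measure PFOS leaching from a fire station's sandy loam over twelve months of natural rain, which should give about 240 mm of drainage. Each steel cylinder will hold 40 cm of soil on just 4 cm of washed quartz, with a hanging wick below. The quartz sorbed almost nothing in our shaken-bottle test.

Clearing sand by a bottle test is customary, but it misses the air-water interfaces that retain PFOS once sand drains. Allow roughly 65 mm of drainage per centimetre, uncertain severalfold. Your bed would need 260 mm, more than your whole year, whereas you want under about 24 mm.

Rest the soil on fine stainless mesh over a perforated plate instead. This arrangement is untested, so check that PFOS passes through the base and wick alongside bromide at realistic unsaturated flow. At dismantling, extract everything beneath the soil, including pore water, and count that PFOS as leached.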